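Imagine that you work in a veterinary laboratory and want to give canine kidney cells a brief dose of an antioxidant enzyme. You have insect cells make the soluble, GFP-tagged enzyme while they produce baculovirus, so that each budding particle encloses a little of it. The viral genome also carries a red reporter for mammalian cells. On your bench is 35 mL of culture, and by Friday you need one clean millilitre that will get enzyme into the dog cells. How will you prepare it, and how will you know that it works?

Many of you will say concentrate, filter and titre. But filtering that concentrate can take away most of your enzyme delivery and leave the titre almost intact. Your enzyme lies free between the nucleocapsid and a loose envelope. We suspect, without proof, that the filter tears this envelope and spills the contents. The genome still gets delivered, so the cells turn red and you think all is well.

So move the filter to the beginning. Clear the culture at 4,000 × g for ten minutes, and put the dilute supernatant through 0.45 µm PVDF. That may cost a little cargo, but the resulting stocks deliver well. Spin in sterile tubes at 80,000 × g for ninety minutes, ease the pellet into 1 mL of ice-cold sterile PBS at pH 7.4, and aliquot aseptically. Do not filter again, and do not count on a slow thumb or a low-binding membrane to protect you.

Culture a sample, and start over if anything grows. The aliquots keep for two weeks at 4 °C. Beyond that, freeze them at −80 °C with 5% glycerol and retest delivery on thawing.

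Now, you have two things to measure. With the enzyme under the polyhedrin promoter, green in a mammalian cell means delivered protein, while red means delivered DNA. Spin serial dilutions onto HEK293T cells at 600 × g for thirty minutes. Read green by flow cytometry at four to eight hours, and red at twenty-four. Your titre per mL is one tenth of the cell count divided by the millilitres of stock that give 10% red cells. Then confirm green uptake in the dog cells.

Finally, test any extra handling on half a stock, comparing both halves at equal, non-saturating transducing units per cell. If red holds and green falls, that step is costing you enzyme.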